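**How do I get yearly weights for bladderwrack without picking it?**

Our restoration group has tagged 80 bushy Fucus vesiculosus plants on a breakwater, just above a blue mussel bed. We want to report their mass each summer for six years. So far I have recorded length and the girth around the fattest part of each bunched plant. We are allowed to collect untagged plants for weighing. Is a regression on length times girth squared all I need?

**Best answer**

Move your tape down before you fix the baseline. With that bed nearby, young mussels may settle among the fronds and tie them together with byssus threads. Measure around them and you count shells as seaweed, with 10% more girth giving about 20% more mass. Pull them out and you tear the plants you are following.

Leave the canopy alone and note any fouling. Record length, L, and circumference, c, around everything arising from the holdfast, 2–3 cm above it, at constant height and tension. Measure about 200 untagged plants likewise, then cut, clean and weigh them. Fit ln(mass) = a + b ln(L × c), and multiply back-transformed predictions by exp(s²/2), where s² is the residual variance.

Expect a looser fit, so report totals. In return, you get a reading you can take every summer.

This advice rests on limited field experience with Ascophyllum. Bladderwrack has a narrow base, so check that repeat readings agree and that including c improves on length alone.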